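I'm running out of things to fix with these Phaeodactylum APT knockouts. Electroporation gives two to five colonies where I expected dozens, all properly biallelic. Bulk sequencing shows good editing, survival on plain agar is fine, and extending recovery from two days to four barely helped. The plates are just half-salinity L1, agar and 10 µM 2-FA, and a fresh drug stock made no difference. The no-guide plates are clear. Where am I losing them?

My best bet is that you're losing real knockouts on the selection plates because there's no adenine in them. Add 5 mg/L (37 µM as free base) alongside the 10 µM 2-FA. It can substantially improve recovery of fresh knockouts while unedited cells still die. It may soften residual 2-FA toxicity, but the mechanism is unknown. That dose also harms wild type, which is no reason to omit it here, but keep it out of routine cultures.

These are the causes I'd consider, in order:

1. 2-FA alone is too harsh for fresh knockouts. Clear controls show that wild type dies, but say nothing about how many mutants die with it. Add adenine first. You can also try 2.5 and 5 µM 2-FA, though these risk background.
2. The bulk result overstates the number of viable nulls. It includes monoallelic edits, in-frame indels and DNA from dying cells. Genotype 20 to 30 colonies from plain agar, and if few have two disrupted alleles, use two guides in an early coding region.
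3. The cells have barely divided during recovery, so they still contain APT. Two days is normally workable and four barely helped, so this is less likely, but count them, and if they've hardly grown, wait a week.

To separate these, split one recovered electroporation equally across your current plates, plates with adenine and the lower doses, with no-guide cells on each. Also plate about 200 cells of a confirmed knockout on each medium and on plain agar. Count at three to four weeks and genotype a sample. The size of the gain is uncertain, so compare confirmed knockouts per cell plated.

If the established knockout plates poorly on your current recipe, the medium is the problem. Good growth doesn't clear the medium, though, so choose your recipe by how well it recovers the fresh edits. If nothing helps and nulls are scarce on plain agar, work on the editing. Add both compounds once the agar has cooled to about 55 °C.

As a fallback, grow colonies without selection and patch them onto 2-FA, or co-deliver an antibiotic resistance episome, select for that first and screen those colonies. Use only about 1 mg/L adenine, if any, on those antibiotic plates, since many transformants retain APT.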